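In at least one Arabidopsis cutin-biosynthesis mutant, the cotyledons of etiolated seedlings take up more toluidine blue than wild type, while fully expanded, immature embryos stain about like wild type. As seedlings, it resembles a mutant whose embryos do leak. Judging the embryonic cuticle from seedlings alone therefore risks assigning a leak to seed development when it is detectable only later. Rapid expansion after germination might strain a weak cuticle, but this is unproven: the affected enzymes could instead matter mainly after germination.

By default, stain dissected, fully expanded but immature embryos. Stage matters, because wild-type dye uptake first falls noticeably at mid torpedo and keeps falling afterwards, although the cuticle looks continuous by electron microscopy from heart stage. The following recipe is a workable starting point.

1. Mark flowers at anthesis, and choose a harvest age at which your wild-type embryos are fully expanded and exclude dye.
2. Dissect same-age siliques of your mutant, wild type and a line with leaky embryos, such as ale1-4, in parallel. Confirm that stages match, and discard injured embryos.
3. Submerge the embryos in baskets for one minute, starting with the seedling stain of 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20. Rinse five times in excess tap water.
4. Check the controls. If wild type stains or the leaky line does not, correct staging, handling or dye before scoring about 30 embryos per line.
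5. For supporting evidence, give plated, stratified seeds six hours of light and four days of darkness. Flood the plates with the same stain for one minute, rinse gently, and score the cotyledons.

Embryos and seedlings both leak in at least three signalling mutants, although in one only about half the embryos stain abnormally. For other mutants, accessions or species, agreement between stages is unproven, so compare both before relying on seedlings. If your mutant leaks at both stages, report an embryonic barrier defect and use seedlings for routine scoring. If only seedlings leak, stain fresh embryos for longer alongside wild type, since one minute could miss a mild defect. Unless that reveals a difference, report leakage as detectable only later, without calling the embryonic cuticle normal.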